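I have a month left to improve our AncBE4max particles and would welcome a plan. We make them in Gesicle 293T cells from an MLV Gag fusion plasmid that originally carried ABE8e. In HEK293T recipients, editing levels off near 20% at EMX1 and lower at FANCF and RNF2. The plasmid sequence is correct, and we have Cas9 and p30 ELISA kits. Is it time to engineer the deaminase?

Order a human codon-optimized version of the fusion's Gag segment first. The native viral sequence can restrict production of the attached editor, and a fast cargo like ABE8e may never have exposed that. Your plateau could simply reflect uptake saturated by underloaded particles.

Preserve Gag's amino acids, the export and localization signals, cleavage site, tag and editor. Keep your current Gag-Pol helper.

Once it is cloned, make native and recoded batches on the same day. Each 75 cm² flask gets 1,125 ng fusion, 3,375 ng helper, 400 ng envelope and 4,400 ng guide plasmid. Use your kits to calculate Cas9 divided by p30, which tells fuller particles from more numerous ones. Then run dose curves and compare the versions at a matched dose for each of your three sites.

You can hope for about twice the cargo and, at the best sites, about twice the editing. The evidence is slim, so rely on your own comparison. If both rise, switch constructs. If cargo is unchanged, check fusion expression and the fusion-to-helper ratio. If cargo alone rises, examine guide loading, release, uracil repair and the deaminase.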